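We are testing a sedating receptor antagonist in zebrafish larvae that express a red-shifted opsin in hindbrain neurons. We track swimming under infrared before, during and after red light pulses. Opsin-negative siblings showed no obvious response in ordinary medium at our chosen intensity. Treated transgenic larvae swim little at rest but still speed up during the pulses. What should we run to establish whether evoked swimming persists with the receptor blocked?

Your most important addition is opsin-negative siblings bathed in the antagonist. Larvae can see red light, and the drug might alter their reaction to it. Neither untreated siblings nor dark intervals test that possibility. The evidence for this artefact is limited and comes from mice, so measure it in your fish.

1. Distribute both genotypes, each with vehicle or antagonist, across every plate. Match age, intensity, previous illumination and the off, on, off sequence.

2. Calculate each larva's illuminated minus baseline swimming in millimetres per minute. Percentages exaggerate changes in nearly motionless fish.

3. Compare treated and vehicle siblings first, without pooling them.

4. Within each bath, estimate S, the mean transgenic change minus the mean sibling change, with a confidence interval.

5. Test attenuation with S(antagonist) − S(vehicle), choosing numbers for this contrast from pilot variability.

Conclude that evoked swimming persists only if treated transgenics reliably gain more speed than treated siblings. If both accelerate and the interval for their difference is broad and spans zero, receptor dependence is unresolved.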